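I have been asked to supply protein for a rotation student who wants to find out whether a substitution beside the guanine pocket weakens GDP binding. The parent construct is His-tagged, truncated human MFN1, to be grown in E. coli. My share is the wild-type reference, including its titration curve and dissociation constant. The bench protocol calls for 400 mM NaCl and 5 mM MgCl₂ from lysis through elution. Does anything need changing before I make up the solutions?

My fit will treat the binding sites as available at the start, so I should think about whether they will be. The case I know to worry about is truncated human MFN2. Made in bacteria with this much salt and magnesium, it keeps host nucleotide and is mostly dimeric before anyone adds a ligand. For that protein I would use 1 M NaCl through lysis and Ni-NTA, dialyze overnight against 800 mM NaCl, and introduce magnesium only on the sizing column.

But my plasmid encodes truncated human MFN1. It takes up added nucleotide at full stoichiometry without any stripping, so the extra treatment has nothing to fix. I am also staying with the human sequence and with E. coli. A different species or host would have sent me to measure the bound nucleotide first.

That leaves a routine job.

1. I will lyse the cells in the usual buffer containing 400 mM NaCl and 5 mM MgCl₂, and clear the lysate.
2. I will bind the protein to Ni-NTA, wash it and elute with imidazole, keeping the salt and magnesium unchanged.
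3. I will run gel filtration in 20 mM HEPES at pH 7.5, 150 mM NaCl, 5 mM MgCl₂ and 1 mM DTT, and pool the monomer peak.
4. I will dissolve the GDP in that same batch of buffer, check its pH, and measure both protein and ligand concentrations, since errors in either carry into the fit.
5. I will titrate GDP into the protein, run a matching titration into buffer, and fit the corrected curve for affinity and stoichiometry.

The student can have the remaining protein and buffer, so that later measurements are made under matching conditions. I will make up the solutions exactly as the bench protocol describes.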